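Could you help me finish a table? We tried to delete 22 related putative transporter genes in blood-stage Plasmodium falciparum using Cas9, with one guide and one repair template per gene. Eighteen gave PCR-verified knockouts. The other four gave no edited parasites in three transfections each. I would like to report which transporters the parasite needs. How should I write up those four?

Enter them as "Undetermined (no edited parasites recovered)" and keep them out of your essential count. A poor guide, faulty template or awkward locus would affect all three transfections, so the repeats only guard against bad luck.

Estimate f, your failure rate on genes known to be dispensable, from your own Cas9 records. A rate near 0.2 would explain four failures among 22 without any essential genes. If a fraction p of the family is essential, and those genes always fail, then P(essential | failure) = p / [p + (1 − p)f]. Assuming p = 0.1 and f = 0.2 gives only about one in three.

Next, search for verified knockouts, keeping predictions and knockdowns separate. Test unresolved genes by DiCre excision, confirm DNA loss and protein loss where detectable, and follow growth against mock-treated controls for about four cycles. Write "Essential" only if verified inactivation stops proliferation, ideally in independent clones. If growth continues, write "Dispensable in vitro" and report its rate. Anything untested stays undetermined.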